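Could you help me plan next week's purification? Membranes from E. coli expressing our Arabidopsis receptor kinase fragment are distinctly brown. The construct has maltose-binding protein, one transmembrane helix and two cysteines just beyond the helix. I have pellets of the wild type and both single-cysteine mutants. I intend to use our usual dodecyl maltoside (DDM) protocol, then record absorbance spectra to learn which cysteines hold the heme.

Start with fresh Triton X-100, using 1% for extraction and 0.1% afterward. Purify half the wild-type membranes in DDM instead, at 2% and then 0.2%. Detergent can detach a cysteine without releasing heme, so your usual protocol could make the wild type resemble its mutants.

Scan against matching buffers. Paired peaks near 370 and 450 nm suggest two thiolates, whereas one at 370–385 nm suggests a single thiolate or free hemin. Purify the mutants in whichever detergent preserves six-coordination, and report both conditions. Evidence favoring Triton is thin, so let your comparison decide.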